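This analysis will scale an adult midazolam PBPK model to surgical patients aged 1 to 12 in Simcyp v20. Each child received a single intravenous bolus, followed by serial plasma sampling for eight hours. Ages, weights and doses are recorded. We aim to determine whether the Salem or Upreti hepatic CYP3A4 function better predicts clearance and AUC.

Scope. The software attaches a maturing intestinal curve to Salem and no intestinal ontogeny to Upreti. When a swallowed drug is heavily extracted by the gut wall, the intestinal curve must therefore be set and tested separately. These children were dosed intravenously, so AUC equals dose/CL and there is no intestinal first pass. The ordinary comparison of two hepatic profiles is appropriate.

Simulation. We will match virtual subjects to the recorded demographics and doses, then run each hepatic function with the remaining defaults. Liver abundance and clearance will be exported by age to verify the selection.

Assessment. Each child's predicted AUC and clearance will be divided by the observed values to give fold errors. Their geometric mean will measure bias. Overall accuracy will be 10^mean(|log10 fold error|), rated good up to 1.25 and acceptable up to 2.

Selection. We will adopt the function combining low error with a near-zero regression slope of fold error on age. Because laboratories report mixed performance for these functions, we will check the fit in our youngest patients before applying it further.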